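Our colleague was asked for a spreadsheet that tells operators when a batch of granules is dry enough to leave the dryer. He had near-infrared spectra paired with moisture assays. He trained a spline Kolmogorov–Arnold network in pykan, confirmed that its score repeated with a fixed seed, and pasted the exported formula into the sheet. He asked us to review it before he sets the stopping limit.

The same spectra and seed can yield practically identical networks but very different formulas, apparently because symbolic conversion magnifies tiny numerical differences. His check therefore covers only the network, while the stopping limit depends on the pasted formula's error.

We asked him to keep that formula and run about ten seeds, repeating at least three about six times, within a session and after restarts. These should include the weakest seed and the one intended for production. He should pass all calibration spectra through just before converting, refit the constants together for about 200 steps with no sparsity penalty, and archive every result.

For each formula, he should calculate validation fidelity, which is R² with the network's predictions treated as the true values. A value under about 0.5 marks a failed copy. That line is tentative, and passing it does not establish accuracy against the moisture assays. He should select on both measures, then use the frozen formula's test error to set the drying margin.

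Training with Chebyshev edges instead would supply a formula without conversion.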